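Protein clumped on silica beads can sit in the digestive enzyme trypsin overnight at room temperature, yet yield fewer identified proteins than a brief, hot digestion with heat-stable enzyme. Possibly the cool clumps never open enough to admit it.

In a fish retina, cells beneath leftover eye jelly take up little stain and escape counting, which probably lowers estimates of visual sharpness. Both measurements seem to describe only the accessible part of a sample.

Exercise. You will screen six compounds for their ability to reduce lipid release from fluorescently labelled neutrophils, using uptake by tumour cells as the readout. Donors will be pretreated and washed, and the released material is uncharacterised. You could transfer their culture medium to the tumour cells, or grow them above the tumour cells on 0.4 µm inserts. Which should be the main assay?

Solution. One option interposes an obstacle between source and readout, and an assay undercounts whatever cannot get through. As the clump excludes enzyme and the jelly excludes stain, the membrane may exclude large lipid carriers. Even untreated wells could then be dark, leaving no signal for a useful compound to reduce.

Choose medium transfer. It can reveal neutrophil lipid transfer that 0.4 µm inserts miss, possibly because they retain large vesicles or droplets. Condition dye-free medium for 24 hours, remove cells at 300 × g for five minutes, and keep the floating lipid. Give each well of a 24-well plate 500 µL, neither filtered nor frozen. Run inserts alongside at matched cell ratios, including untreated donors. If only the medium labels recipients, rank the compounds by that route, and record the disagreement as a clue that the carrier may be large.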